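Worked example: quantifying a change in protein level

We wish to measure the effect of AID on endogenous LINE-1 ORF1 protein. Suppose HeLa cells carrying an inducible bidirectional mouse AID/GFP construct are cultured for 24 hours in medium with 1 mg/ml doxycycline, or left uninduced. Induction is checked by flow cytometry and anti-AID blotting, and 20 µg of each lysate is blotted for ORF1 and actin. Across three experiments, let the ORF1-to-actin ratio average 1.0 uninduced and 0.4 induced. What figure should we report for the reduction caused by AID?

Your blot measures ORF1 relative to actin, and the fall from 1.0 to 0.4 is 60%. It responds to anything that changes the synthesis or loss of those proteins differently. Your induced cells differ from the controls in having AID, GFP and doxycycline, so we need to ask what the drug would do alone.

At the usual 0.1 to 2 µg/ml, I would expect a modest effect over 24 hours. But your stated 1 mg/ml is roughly 2 mM, about a thousand times a typical dose. Doxycycline inhibits mitochondrial translation and slows growth at concentrations far below that, and at millimolar levels I would expect severe stress, reduced protein synthesis and substantial HeLa cell death. That is easily enough to shift a protein ratio by this much. Loading 20 µg and normalising to actin will not correct it, because actin is abundant and long-lived and can persist while other proteins decline.

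If AID did nothing to ORF1, you could therefore still see 0.4. Flow cytometry and the anti-AID blot would confirm expression without showing that AID caused the fall, and doxycycline's own fluorescence could complicate the flow reading at this dose. All three experiments would share the same problem.

I would not report any figure as the reduction caused by AID. You can say that ORF1/actin was 60% lower in doxycycline-treated cultures. First check whether mg/ml is a slip for µg/ml. If it is, an AID effect of about 60% becomes much more credible, subject to a drug-treated control. If the dose is real, repeat at around 1 µg/ml or less, check viability, and treat a matched GFP-only line identically. Then report one minus the AID line's induced-to-uninduced ratio divided by the same ratio in the control line, expressed as a percentage.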